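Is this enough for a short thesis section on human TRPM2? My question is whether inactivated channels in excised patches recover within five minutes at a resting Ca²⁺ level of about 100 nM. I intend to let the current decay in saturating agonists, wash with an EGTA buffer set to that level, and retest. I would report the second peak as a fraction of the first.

Nearly everyone would start with that buffered wash, and you should too. It falls short when someone claims that inactivation is intrinsically irreversible, because Mg²⁺-free, ligand-free 10 mM CDTA can bring some current back, on slim and purely qualitative evidence. You are asking about 100 nM Ca²⁺, however, and human channels in patches stay inactivated at physiological levels. Picomolar Ca²⁺ would answer a different question. Keep 10 µM dioctanoyl-PIP₂ and 200 µM AMP present, run your protocol, and report an absent response as irreversible inactivation under those conditions.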